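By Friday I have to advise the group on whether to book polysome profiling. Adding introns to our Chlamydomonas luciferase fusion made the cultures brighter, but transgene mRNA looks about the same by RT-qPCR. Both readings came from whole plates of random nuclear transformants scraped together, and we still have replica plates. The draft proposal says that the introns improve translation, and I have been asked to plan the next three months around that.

I'll recommend postponing the booking until we have screened individual clones and repeated the RNA measurement. Flat mRNA from scraped plates doesn't establish a translational effect.

Such mixtures often consist mainly of non-expressers, though the expressing share spans less than 5% to about 80%. I can model the signal as f × m + b, meaning fraction expressing times mean level, plus background. If b dominates, both constructs look alike. Luciferase, being sensitive and specific, suffers less.

So I'll pick 160 colonies at random from each construct and rank their parent-subtracted luminescence per unit chlorophyll fluorescence. If few light up, the leading five from each get regrown, rechecked and extracted separately, with DNase treatment. I'll calculate 2^(−ΔΔCq), normalizing to our reference gene and the intronless construct. The group will see that top-expresser ratio, the fraction positive and the original pool activities as separate figures.

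The dilution explanation is unproven and may not apply in every lab. I'll test whether amplification clears our parental and no-reverse-transcriptase controls. If RNA then rises in step with brightness, the case for profiling weakens considerably.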